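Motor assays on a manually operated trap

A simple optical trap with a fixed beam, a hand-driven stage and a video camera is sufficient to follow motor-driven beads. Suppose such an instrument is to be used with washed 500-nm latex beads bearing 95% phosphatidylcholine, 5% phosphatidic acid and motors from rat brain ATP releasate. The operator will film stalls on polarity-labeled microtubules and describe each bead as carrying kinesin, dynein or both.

The customary procedure is to lower a bead once, film several stalls and name the motor from their direction. This undercounts mixed beads. Such beads usually keep one direction throughout a placement, yet about half pull the other way after being released and returned to the same microtubule. A longer film still samples only one placement.

After noting the first direction, adjust the focus until the bead is clear of both microtubule and coverslip. Switch the beam off briefly, follow the bead on the monitor and catch it again. A few seconds later, lower it onto the original microtubule and resume filming. Release may let the bead rotate and present other motors, or lifting may end one team's exclusion of its rival. The procedure works in either case.

A washed bead that pulls both ways carries both activities. One that repeats its direction may still be mixed, so give it further placements, counting each as one trial. Enter reversing beads as "both," and describe the remainder by direction and number of placements.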